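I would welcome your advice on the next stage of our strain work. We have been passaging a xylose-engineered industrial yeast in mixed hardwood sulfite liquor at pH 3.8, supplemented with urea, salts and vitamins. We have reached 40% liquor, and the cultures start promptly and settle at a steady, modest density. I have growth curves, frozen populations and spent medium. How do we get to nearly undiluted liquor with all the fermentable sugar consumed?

Curves like yours can arise when cells eat the hexoses, move on to acetate and stall before xylose. Repeating that cycle probably favors survival and fast starts, so simply adding more liquor may produce tolerant yeast that wastes sugar.

Test the spent medium. If the xylose is gone, you may need no enrichment. Otherwise, branch your populations so that most receive 10 g/L yeast extract, keeping a couple on minerals. Richer feeding lets cultures grow dense and work through the xylose, and some descendants will then do so on your cheap recipe.

Seed each flask at OD600 0.1 or less, as dense starts shelter unadapted cells. Include 10 g/L extra xylose up to 50% liquor, and buffer with 50 mM potassium hydrogen phthalate. Passage at the plateau after confirming xylose depletion. Once lag and density cease improving, strengthen the liquor, aiming for roughly 90%.

Finally, grow isolates from every branch in strong liquor with urea, salts and vitamins. Prioritize low residual xylose and high biomass over lag. Growth on clean xylose medium is no substitute. Experience here is confined to one parent and liquor, so compare both regimes yourself.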